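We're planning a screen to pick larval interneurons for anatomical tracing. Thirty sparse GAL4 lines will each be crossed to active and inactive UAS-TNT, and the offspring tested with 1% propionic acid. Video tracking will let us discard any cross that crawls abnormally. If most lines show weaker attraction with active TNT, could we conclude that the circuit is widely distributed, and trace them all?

Most people would suspect poor locomotion, but your tracking filter deals with that. I'm more interested in the parent that all your hits would share. When one ingredient goes into every test and none of the controls, any effect of its own recurs throughout the screen, looking like many independent discoveries.

Your shared ingredient is the active TNT strain, which seems capable of reducing attraction to 1% propionic acid even when nothing drives it. This may reflect leaky expression or its insertion, and normal crawling doesn't exclude a sensory defect. You could spend months tracing irrelevant cells, and thirty inactive-TNT controls would give no warning.

Before screening, cross both TNT lines to your background strain. Test these and a driver with inactive TNT over several doses, including 5%, and adopt the lowest that attracts all three strongly and alike. Keep both driverless crosses in every batch. Count a line as a hit only when its silenced larvae score below both its inactive partner and active TNT alone, and check that an unrelated driver with active TNT leaves attraction intact.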